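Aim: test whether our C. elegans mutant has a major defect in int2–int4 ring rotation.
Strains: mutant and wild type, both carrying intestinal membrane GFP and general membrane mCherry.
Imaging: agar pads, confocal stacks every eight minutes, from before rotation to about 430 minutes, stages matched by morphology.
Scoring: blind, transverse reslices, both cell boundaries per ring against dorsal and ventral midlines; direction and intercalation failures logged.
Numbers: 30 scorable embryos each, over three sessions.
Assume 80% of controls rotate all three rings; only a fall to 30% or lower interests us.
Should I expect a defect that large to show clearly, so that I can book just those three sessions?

With 30 embryos per strain, the expected counts are 24 controls and at most nine mutants completing all three rotations. That gap of 50 percentage points has a standard error of about 11 points, giving power of roughly 95% or better in a two-sided test at the 5% level. The numbers are ample, provided that a scored embryo means the same thing in both strains.

I first wonder whether equal minutes represent equal development, since a slow mutant could look unrotated simply by being younger. Matching stages by morphology deals with that, and following each embryo from before rotation shows its progress. Embryos also lie differently on a pad and can turn as they elongate, but transverse reslices scored against their own dorsal and ventral midlines separate ring movement from movement of the whole animal.

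Nor is every failure the same event. One ring might stall, turn the wrong way or never have intercalated properly. Following both boundaries in each ring, with direction and intercalation logged, keeps those cases distinguishable. Eight-minute spacing could miss a brief hesitation, but the outcome here is a lasting change in cell position, which will still be there in the next stack.

That leaves differences between mounts and days. Both strains carry the same markers and undergo the same imaging, and the assumed 80% already allows for imperfect controls. Some variation between sessions would reduce precision, but it would have to be severe to conceal a gap this large, and nothing described points to that. The target is also stated in scorable embryos, so unusable recordings have not been counted towards the power. Ten per strain per session is a reasonable load when several embryos can share a pad and be visited within each interval.

Yes, I would expect a fall to 30% or lower to show clearly. Book the three sessions and run the experiment as written.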